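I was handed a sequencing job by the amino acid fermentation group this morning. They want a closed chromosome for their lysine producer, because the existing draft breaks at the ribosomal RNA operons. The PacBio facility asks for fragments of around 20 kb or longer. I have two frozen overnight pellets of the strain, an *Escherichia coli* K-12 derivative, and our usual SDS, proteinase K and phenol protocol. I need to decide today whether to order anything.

Would ordinary lysis let me down? It could if this producer were *Corynebacterium glutamicum*, whose envelope resists detergents and whose DNA can end up at 2–8 kb after mechanical disruption. Then I would order Zymolyase, which contains protease besides glucanase, and use it with mixed detergents and DTT.

But these pellets are *E. coli*, which SDS and proteinase K open readily without force. I have nothing to order. I will follow our protocol, mix by inversion, transfer with wide-bore tips and confirm the length on a gel before submitting.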